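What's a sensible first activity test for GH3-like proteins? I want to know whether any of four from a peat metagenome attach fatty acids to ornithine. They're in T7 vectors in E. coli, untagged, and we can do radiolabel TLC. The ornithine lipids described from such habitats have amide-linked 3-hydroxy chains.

Best answer: Your real choice is who provides the substrates, you or the cell. If the cell does, any gap in its inventory is indistinguishable from an inactive enzyme.

In this case the doubtful item is free fatty acid. An active GH3-like enzyme can give no detectable product in living E. coli, probably because so little is available, so just analysing cell lipids could lose you a real hit.

Use crude lysate, which needs no tag. Mix 100 µL of extract with Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, 35 µM radiolabelled ornithine and fatty acid sonicated in Triton X-100, to 200 µL. Incubate for 30–60 minutes at 30°C, do a Bligh–Dyer extraction, and run the TLC against empty vector. Don't buy only the 3-hydroxy acid, which can give a much fainter signal than the mature lipid suggests. Run palmitate separately for all four.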